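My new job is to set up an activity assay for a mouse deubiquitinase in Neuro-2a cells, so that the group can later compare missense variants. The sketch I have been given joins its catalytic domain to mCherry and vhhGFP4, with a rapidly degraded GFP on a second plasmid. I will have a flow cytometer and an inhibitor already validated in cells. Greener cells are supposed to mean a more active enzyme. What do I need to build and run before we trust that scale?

First I need to know what a completely inactive enzyme would score. In human 293T cells, dead truncated USP7 held on Ub-R-EGFP by this nanobody gives nearly full stabilization, possibly by shielding the reporter. If our system does likewise, a ruined variant could pass as normal, and a nanobody-only control would not warn me.

1. I will try the free enzyme and its catalytic mutant. If the first gives a good signal and the second none, I can leave out the nanobody.

2. Otherwise I will build active, dead and no-enzyme constructs on both wild-type vhhGFP4 and R35Q. With USP7, R35Q restores dependence on catalysis. It can cost about half the stabilizing activity, though our loss may differ. I will not add E103Q on top, because the double mutation abolishes the benefit of tethering.

3. I will transfect each with the reporter, alongside mCherry alone and free enzyme, and keep some cells untransfected. Duplicate wells will get our inhibitor under its validated conditions.

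4. At 24 hours I will measure both colors, divide the cells into logarithmic mCherry bins and fit a four-parameter curve to GFP. Using a GFP threshold from untransfected cells, I will compare how much mCherry each construct needs to cross it. That keeps expression differences from posing as activity differences.

5. I will examine the dead and inhibited samples. If a dead fusion is dark but the drug fails, I will check exposure and try expressing less. If active R35Q does no better than free enzyme, I will try a milder mutation, remembering that with a different reporter there may be no suitable affinity.

The original nanobody stays only if its dead fusion is near baseline and the drug removes the whole active signal at working expression. Failing that, I will clone the variants into the weakened construct once it meets those conditions.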